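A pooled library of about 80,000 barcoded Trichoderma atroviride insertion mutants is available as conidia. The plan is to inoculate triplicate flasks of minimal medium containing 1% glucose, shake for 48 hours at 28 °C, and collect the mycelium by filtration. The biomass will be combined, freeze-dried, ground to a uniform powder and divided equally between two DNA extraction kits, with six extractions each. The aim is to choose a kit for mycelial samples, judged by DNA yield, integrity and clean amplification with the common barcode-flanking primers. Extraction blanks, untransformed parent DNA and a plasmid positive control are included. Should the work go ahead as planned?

A conidium landing in glucose minimal medium swells, germinates and starts competing with its neighbours. If its insertion disrupts an essential biosynthetic step, it may barely grow. Otherwise, its hyphae tangle with others and may fuse, so that after 48 hours the barcode proportions could be far from those inoculated. Ungerminated spores may then pass through the filter.

Does any of that affect the choice of kit? It would matter for estimating mutant fitness, but the outcomes here are yield, integrity and amplification from shared primer sites. Whichever mutants prosper, they supply mycelium carrying those sites, and mycelium is the material the kit must handle.

On the filter, the hyphae carry polysaccharides, perhaps pigments, and nucleases that could act while the harvest waits to be frozen. One flask might be more affected than another, or might have begun to sporulate. But everything is then combined, dried and ground to a uniform powder before being divided. Both kits inherit the same damage and the same inhibitors, and removing those inhibitors is part of what is being tested.

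Pooling does erase variation between flasks, making the six extractions technical replicates. That suits this question, since differences between tubes then mainly reflect extraction, and six per kit should reveal a difference large enough to influence a purchase.

Once released, a DNA molecule may be sheared, lost during purification or eluted alongside something that blocks PCR. These are the first events that depend on the kit, and the three readouts cover them. Could a band mislead? Reagent contamination would appear in the extraction blanks, and priming on ordinary fungal sequence would appear with the parent DNA. If nothing amplified, the plasmid would distinguish a failed PCR mix from a problem with the extracts.

The biological complications all arise before the powder is split, and the differences arising afterwards are the ones being measured. The work should go ahead as planned.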